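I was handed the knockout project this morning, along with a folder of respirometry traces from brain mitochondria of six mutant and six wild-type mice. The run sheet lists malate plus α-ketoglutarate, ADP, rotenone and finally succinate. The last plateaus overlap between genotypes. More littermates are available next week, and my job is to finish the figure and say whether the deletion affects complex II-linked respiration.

I should rerun both genotypes with glutamate replacing α-ketoglutarate before calling them equal. Rotenone does not erase what went in earlier. Through aspartate aminotransferase, α-ketoglutarate favours oxaloacetate formation, whereas glutamate clears it. Oxaloacetate inhibits succinate dehydrogenase, so both genotypes could be pressed down to one level. I could be missing approaching half the rate, and a modest deficit with it.

My new order is 10 mM glutamate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone, 10 mM succinate and atractyloside. I'll titrate the doses, compare absolute plateaus, and cross-check with succinate ahead of rotenone, still with glutamate.

The mechanism is likely but unproven, and I need my own estimate of the effect. I'll split each preparation between both starting mixtures and calculate 1 − (α-ketoglutarate-run succinate rate / glutamate-run succinate rate). Genotypes may be suppressed unequally, so I won't scale up the old numbers.

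For now, my legend will say succinate-supported respiration with α-ketoglutarate, malate and rotenone present, noting that inhibition may have masked a difference.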